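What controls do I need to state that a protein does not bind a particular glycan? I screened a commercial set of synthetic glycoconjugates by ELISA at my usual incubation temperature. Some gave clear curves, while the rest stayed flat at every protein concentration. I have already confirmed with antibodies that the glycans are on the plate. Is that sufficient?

No, because a glycan that an antibody detects may be displayed in a way your protein cannot use. Changing the carrier can turn a negative into a positive, although there is too little evidence to say how commonly.

Assay each candidate as both an albumin and a polyacrylamide conjugate, with bare-carrier controls, at your usual temperature and at 4°C. Also try natural material, such as glycosyltransferase transfectants beside empty-vector cells. Claim no detectable binding only if all four conditions are negative, the controls work, and the natural material does not disagree.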